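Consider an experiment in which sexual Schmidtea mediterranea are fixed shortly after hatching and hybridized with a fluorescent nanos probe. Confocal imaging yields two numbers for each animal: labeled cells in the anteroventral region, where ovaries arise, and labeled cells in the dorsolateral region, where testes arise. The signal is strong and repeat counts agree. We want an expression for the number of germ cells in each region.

The female region lies beside the brain, where nanos is also expressed by cells that appear to be somatic. The observed count is therefore a sum:

N = G + S,

where G is germ cells and S is the other nanos-expressing cells. Both contain the transcript, so better imaging and more replicates only measure the sum more precisely.

Separating the terms requires a marker present in G and absent from S. The piwi-1 transcript qualifies. Because neoblasts express it too, G must be the intersection of the nanos and piwi-1 populations. If f is the fraction of nanos cells with piwi-1, then

G = fN, and the overcount is N/G = 1/f.

At one day old, f is near 0.4 anteroventrally, giving a 2.5-fold overcount. Dorsolaterally it is near 1, giving none.

Now try klf4l. Requiring it yields a little over G/2 in the female region. Accepting either klf4l or nanos returns N, since essentially every klf4l cell has nanos. Neither rule recovers G.

The procedure follows.

1. Detect nanos and piwi-1 in distinct channels, with DAPI to locate nuclei.
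2. Acquire stacks and omit the eyes. Keep the regions apart, because f differs between them.
3. Establish that a negative is meaningful: neoblasts at equal depth and virtually all dorsolateral nanos cells must show piwi-1.
4. Evaluate the channels independently, section by section, requiring both around one nucleus. Projection could merge an S cell with a neoblast.
5. State G per animal, and S separately.
6. Where only N exists, compute fN, preferably obtaining f and its between-animal uncertainty from worms of equal age. Otherwise use 0.4 and 1.0, and identify the results as estimates.

These values have a small evidence base, which measuring f yourself addresses. They do not extend to other ages, asexual animals or other species. In older worms, yolk progenitors also enter the intersection, so position must guide scoring too.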